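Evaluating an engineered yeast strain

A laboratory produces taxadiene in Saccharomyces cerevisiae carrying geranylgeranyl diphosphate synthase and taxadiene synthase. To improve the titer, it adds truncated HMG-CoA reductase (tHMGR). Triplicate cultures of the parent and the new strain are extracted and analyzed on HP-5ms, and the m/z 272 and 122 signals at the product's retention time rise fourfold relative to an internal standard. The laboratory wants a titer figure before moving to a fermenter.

Such signals sum everything that yields those ions at that moment, including any host metabolite raised by the booster. In Nicotiana benthamiana, tHMGR raises a compound that nearly coelutes with taxadiene and shares m/z 272, 257, 122 and 107, creating false gains that replicates and internal standards cannot reveal. This does not establish that yeast makes it, and tHMGR can truly help a cytosolic synthase. The question must be settled in the host being used.

The decisive control is a matched tHMGR strain lacking taxadiene synthase. Grow it beside empty-vector, synthase-only and combined strains, and scan m/z 30–300. Overlay 272 and 122 with the plant compound's distinguishing ions, 218, 203, 175 and 147. Because yeast may differ, also compare whole spectra across the peak with the control and a taxadiene reference.

If a second compound appears, alter the oven program or column until mixed synthase-only and booster-only extracts separate. Otherwise, report the effect as undetermined, since subtraction assumes an unchanged background. Accept a higher titer when the resolved peak grows, matches taxadiene and is absent without the synthase.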